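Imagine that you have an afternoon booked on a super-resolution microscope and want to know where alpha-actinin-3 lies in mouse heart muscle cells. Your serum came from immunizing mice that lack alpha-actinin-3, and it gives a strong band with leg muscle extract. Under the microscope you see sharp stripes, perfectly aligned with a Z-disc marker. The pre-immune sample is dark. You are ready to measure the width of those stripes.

Begin by measuring how much of the target and each of its relatives these particular cells contain. Run heart cells of the same strain and age beside fast skeletal muscle, and probe for every alpha-actinin. Put roughly 2–8 ng of purified standards beside 25 µg of lysate on each blot, then adjust until the standards bracket your bands.

Why start there? Alpha-actinin-3 is mainly a protein of fast skeletal fibers, whereas cardiac Z-discs are packed with alpha-actinin-2. In a simple model, the fraction of signal coming from your target is T/(T + rP). Here T and P are the amounts of target and paralog, and r is the relative reactivity toward the paralog. Let T fall toward zero, and even a small r hands the paralog the whole image. Better resolution will not tell you which protein bound the antibody.

You may object that the immunized mice had their own alpha-actinin-2. But tolerance can fail, and the resulting antibodies would be missing from your pre-immune control. The evidence is narrow and comes from blots, so you must test how your own serum behaves in fixed cells.

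Second, assign the bands genetically in muscle containing both proteins. A target band disappears in the target knockout. A paralog band stays, weakens in the paralog heterozygote and disappears when that paralog is removed. Use verified knockdowns in cultured cells where knockouts are not viable. These two proteins are similar in size, so position alone will not do.

Third, stain normal, target-deficient and paralog-deficient heart cells identically. Stripes that survive loss of the target are something else, and their loss with the paralog tells you what.

Finally, adsorb a cross-reactive serum against purified paralog and repeat the checks. If the target is undetectable, move to fast skeletal fibers, without claiming total absence from heart. Until then, you have shown only that a serum labels Z-discs.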